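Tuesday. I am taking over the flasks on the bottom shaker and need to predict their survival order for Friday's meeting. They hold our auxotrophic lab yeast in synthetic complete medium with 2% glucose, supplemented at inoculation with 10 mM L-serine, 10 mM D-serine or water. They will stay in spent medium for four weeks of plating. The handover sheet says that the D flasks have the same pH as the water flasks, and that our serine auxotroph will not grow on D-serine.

My first impulse is to tie D with water. Yet neither observation on that sheet measures survival. D-serine can lengthen life at this concentration without replacing the nutrient or altering pH, although its mechanism is unknown. I will predict that L lasts longest, D comes second and water comes last.

I won't promise a number of days. The basis for that order is just one strain and medium, and our threshold could differ. To locate it, I will start matched sets at 5, 10, 20 and 30 mM with fresh water controls. I expect D to do nothing at the bottom dose and give a roughly constant benefit across the other three, while L keeps improving.

Once the counts arrive, I need mean lifespans and confidence intervals for each comparison. Subtracting water from L gives the overall gain, subtracting water from D tests my prediction, and subtracting D from L isolates the stereospecific advantage.

If we move on to an FSF1 deletion, I will give it its own water control and begin at 5 mM before going higher. Jumping to 30 mM could hide the dependence.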